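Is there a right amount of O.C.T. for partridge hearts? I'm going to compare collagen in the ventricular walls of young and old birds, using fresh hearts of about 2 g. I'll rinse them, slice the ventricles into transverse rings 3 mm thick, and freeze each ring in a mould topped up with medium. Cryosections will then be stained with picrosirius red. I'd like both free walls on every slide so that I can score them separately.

You are slicing the ventricles into rings before they meet the medium, and that means you can top up the moulds as usual. The volume needs calculating when intact bird ventricles are filled and frozen whole. In that preparation, one predicted stroke volume can rupture the right wall at freezing, and half is the starting fill. A ring has no intact chamber, so that rule doesn't apply to your samples.

1. Rinse each heart in cold 0.9% NaCl, and remove the atria, great vessels and fat.
2. Cut the rings at right angles to the long axis with a sharp blade. Keep them in order, so that you can compare the same level between birds.
3. Wash out any clots and blot gently. Liquid left on the surface keeps the medium from gripping the tissue.
4. Spread a thin layer of O.C.T. in a labelled mould and lay the ring flat on it. Choose a ring from the middle of the ventricles, where both free walls are present.
5. Run medium into the openings and around the outside until the tissue is covered. Tease out bubbles, which would leave parts of the section unsupported.
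6. Freeze quickly in chilled isopentane, keeping the mould level. Store the wrapped blocks at −80 °C.
7. Bring each block to about −20 °C in the cryostat. Trim until the complete ring appears, then collect sections of 8 to 10 micrometres on adhesive slides, keeping one thickness throughout.
8. Fix and stain by your normal picrosirius red protocol, with young and old birds together in each batch.
9. Photograph with constant settings. Outline each free wall and divide its collagen-stained area by its total tissue area.

Average the sections to get one value per wall for each bird, and compare those values between the age groups.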